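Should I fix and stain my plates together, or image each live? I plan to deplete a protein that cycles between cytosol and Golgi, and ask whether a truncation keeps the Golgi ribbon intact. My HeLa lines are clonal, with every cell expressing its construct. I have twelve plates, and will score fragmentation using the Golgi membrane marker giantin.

Best answer: A partly soluble protein in processed cells gives me pause, because preparation can alter some signals more than others. Resin embedding, for instance, can inexplicably silence collagen's X-ray peaks while sparing those of muscle filaments.

Likewise, a poorly targeted mutant can look normal once fixed, even while others look dispersed, and real targeting can disappear. Labs differ on this, so claims about targeting domains need checking against the Golgi's share of fluorescence in live cells.

But that error requires you to read the construct's own signal. Yours may well wash out, yet you use it neither to select cells nor to score them. Fix the plates together, stain giantin, and count intact ribbons as usual.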